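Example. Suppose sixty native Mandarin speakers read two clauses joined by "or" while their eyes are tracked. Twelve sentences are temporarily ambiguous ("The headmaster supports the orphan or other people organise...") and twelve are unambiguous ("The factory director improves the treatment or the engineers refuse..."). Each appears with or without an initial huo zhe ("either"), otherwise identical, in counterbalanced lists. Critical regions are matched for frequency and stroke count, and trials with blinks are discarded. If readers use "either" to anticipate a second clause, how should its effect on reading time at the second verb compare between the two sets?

The prediction depends on what readers have built by the second verb. Without "either", they can take "the orphan or other people" as a single object, so "organise" forces a reanalysis. "Improves the engineers" is implausible, so in the other set they should already have started a new clause at the noun. An initial huo zhe, placed before the subject, signals clause coordination in both.

If the comparison misled you despite your matching, the likeliest unseen step would be choosing the nouns. "Orphan" and "other people" may be closer in meaning than "treatment" and "engineers", and frequency and stroke counts would not reveal that. However, each sentence has the same nouns with and without "either", so ordinary priming subtracts out. To mimic the interaction, priming would have to change substantially with "either" and carry over to the verb, which is unlikely. Relatedness could encourage readers to conjoin the nouns, but that is part of the misparse you are testing.

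The unambiguous set also relies on plausibility, so readers might briefly try conjoining those nouns too. That cost should fall mainly on "engineers". Some spillover could narrow the difference between sets, but erasing it would require as much difficulty at the verb as a misparse first discovered there.

You should therefore expect "either" to shorten reading at the second verb more in the ambiguous sentences, probably most clearly in go-past and total times. The unambiguous sentences should show a smaller benefit, possibly near zero, because their clause structure is already evident by then.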